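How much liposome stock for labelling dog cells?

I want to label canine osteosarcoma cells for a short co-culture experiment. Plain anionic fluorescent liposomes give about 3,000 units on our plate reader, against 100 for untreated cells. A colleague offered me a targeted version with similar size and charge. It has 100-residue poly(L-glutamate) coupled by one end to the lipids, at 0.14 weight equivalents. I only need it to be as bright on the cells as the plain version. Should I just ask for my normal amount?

Best answer: Ask for about ten times as much, plus enough for a pilot. Your plain liposomes already stick to cells, and this coating may block that contact, probably by forming a water-rich brush. Similar size and charge won't rule that out.

1. Confirm the polymer and attachment. Dense, end-coupled poly(L-glutamate) can lower association roughly tenfold. Laid over poly(L-arginine), it can raise association roughly tenfold, although adsorbing it straight onto cationic liposomes is unlikely to help. Other polymers differ: lipid-anchored hyaluronan can improve uptake in liver cancer cells with abundant CD44.

2. Check the loading. Your 0.14 is close to the maximum of about 0.15, where shielding is expected. Adding more risks making discs or micelles.

3. Estimate the signal as A + r(S − A), where A is untreated signal, S is plain-liposome signal and r is relative association. With equal brightness and r = 0.1, you would get 100 + 0.1 × 2,900 = 390 units. Getting back to 3,000 takes about 1/r times the dose, provided binding doesn't saturate.

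4. Run the pilot. Include untreated wells, plain liposomes at your normal dose, and coated ones at 1, 3, 10 and 20 times that dose.

5. Subtract the untreated reading, then divide by dose and particle brightness. Using only the linear range, divide the coated value by the plain value. That is your own r.

6. Interpolate the dose that gives the signal you need. Check that the cells remain viable and that washing still leaves a low background.

7. If the curve flattens too early, use plain or layered liposomes.

Don't skip the pilot. The tenfold estimates rest on one ovarian cancer line, so your dog cells may differ, and restoring signal with extra lipid is an extrapolation. Your reading also includes both surface-bound and internalised particles.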